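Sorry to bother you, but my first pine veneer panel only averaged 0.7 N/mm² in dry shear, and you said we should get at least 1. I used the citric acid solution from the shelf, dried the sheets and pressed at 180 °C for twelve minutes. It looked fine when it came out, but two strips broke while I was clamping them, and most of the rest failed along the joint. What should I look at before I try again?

It's no bother, and 0.7 is a workable start. My best bet is that the glue lines didn't cure fully, since citric acid reacts slowly and the centre spends several of those twelve minutes just warming up.

The quickest check is to boil a few offcuts for an hour and split some others dry. Falling apart in water suggests undercure, especially if the inner joints go first. Bonded patches beside smooth, untouched areas point to poor coverage or contact.

I'd work through the causes in this order:

1. The centre may not have been hot for long enough. Try 20 minutes at 180 °C, ideally with a thermocouple in the middle glue line, allowing about ten minutes after it passes 170 °C.

2. The dose or placement of the acid may have been off. Unless you know the shelf solution's strength, make a fresh batch at 50% by weight. Weigh about 134 g/m² of solution onto one face per glue line and leave the mating face bare. Coating both can make poplar delaminate, possibly because the extra acid hinders contact. That's less certain for pine, so if you coated both, compare the two ways on small panels.

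3. The sheets may still have been damp, which delays heating and lets steam disrupt the joint. Dry them at 60 to 80 °C to around 5% moisture, press promptly and release the pressure slowly.

4. Contact may have been poor, as pine is often resinous and uneven. Choose smooth sheets, sand lightly before coating and use about 1.5 MPa, calculated on the panel area rather than read straight from the hydraulic gauge. If contact stays patchy, step up to 3 MPa after the first five minutes.

Look at the two broken strips as well. If they snapped at a notch, the saw cut may have gone too deep, whereas a clean separation means a weak bond. Record them either way, and take care not to twist the next ones in the grips.

For the next attempt, press two small panels with fresh solution, one for 12 minutes and one for 20, and condition them for a week before testing. If both are weak, try 190 °C and make a poplar panel alongside to see whether the pine is the difficulty.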